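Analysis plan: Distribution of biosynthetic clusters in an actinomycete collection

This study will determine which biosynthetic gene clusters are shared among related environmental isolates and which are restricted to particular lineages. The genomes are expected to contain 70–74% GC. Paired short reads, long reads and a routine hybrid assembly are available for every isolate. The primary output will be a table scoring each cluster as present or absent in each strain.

Short-read libraries sample very GC-rich DNA unevenly, even when deep and PCR-free, and hybrid assemblers that begin with them carry the gaps forward. Omissions can surpass a tenth of such a genome and would mimic lineage-specific loss. Because hybrids can be nearly complete at 30–68% GC, and the sparse evidence differs between laboratories, we will assess each isolate directly.

Our primary assembly will use long reads only, with subsampling to confirm that length and contiguity have stabilised. We will polish with short reads unless R10.4 coverage reaches about 40×.

After excluding contaminants and duplicated ends, we will align each pair of assemblies and report (long-read length − hybrid length) / hybrid length, along with both read depths in unshared regions. Both assemblies will be annotated, with clusters matched by nucleotide alignment and split or contig-end calls flagged before counting.

For every candidate absence, raw long reads will be mapped to a known carrier. A score of "absent" will require no cluster-specific coverage and no match in the long-read assembly. Unresolved cases will read "not detected in this assembly", with the method stated.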